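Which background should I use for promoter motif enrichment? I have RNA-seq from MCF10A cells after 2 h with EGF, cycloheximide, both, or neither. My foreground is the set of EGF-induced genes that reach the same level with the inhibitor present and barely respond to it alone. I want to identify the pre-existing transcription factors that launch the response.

Use expressed, uninduced genes matched for promoter GC content, but repair the foreground first. A gene can lose half its induction under cycloheximide at 1 h and look normal at 2 h, probably because stress kinases are active and feedback repressors are missing. A quiet inhibitor-only sample doesn't exclude that. Your motifs could therefore belong to factors synthesized after EGF arrived.

Locate each gene's onset with EGF at 0.5, 1, 2 and 4 h, then repeat your four conditions at onset and afterwards. For significantly induced genes, take unlogged normalized expression and calculate the fraction lost: 1 − (both − neither)/(EGF − neither). Recalculate with (both − inhibitor alone) on top, and mark genes whose class changes.

Keep genes that consistently lose under 20% from onset, including superinduced ones. Analyse separately those losing 20–80% early (probably second phase) or over 80% without an inhibitor-only effect (clearly second phase).

These boundaries are conventions, and the evidence for catch-up comes from one cardiomyocyte system, so look for it in your own time plots. Meanwhile, label your set "cycloheximide-resistant at 2 h, class unresolved."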